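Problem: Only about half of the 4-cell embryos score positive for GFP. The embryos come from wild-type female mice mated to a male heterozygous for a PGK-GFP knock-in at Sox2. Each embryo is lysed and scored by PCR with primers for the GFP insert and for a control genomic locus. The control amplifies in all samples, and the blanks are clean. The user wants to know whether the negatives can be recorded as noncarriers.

These embryos were scored by PCR, which detects the cassette's DNA whether or not it is expressed. Record the negatives as noncarriers in the usual way. A heterozygous father transmits the insert to about half his offspring, so there is no fault to fix.

Stage matters when live embryos are scored by fluorescence. A PGK knock-in can remain dim until its host gene is strongly transcribed, around the 8-cell stage for Pou5f1 and the blastocyst stage for Sox2. Under a microscope, these 4-cell carriers would probably look like their wild-type siblings. Their inserted DNA, however, has been present since fertilisation.

Call a sample a carrier when the insert band is present, and a noncarrier when only the control band appears. Leave any future sample with neither band unscored. Keep a known carrier sample of similar DNA input in each run, because a reaction with so few template copies can occasionally fail. There is no need to culture the embryos longer or adjust the expected one-to-one ratio.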